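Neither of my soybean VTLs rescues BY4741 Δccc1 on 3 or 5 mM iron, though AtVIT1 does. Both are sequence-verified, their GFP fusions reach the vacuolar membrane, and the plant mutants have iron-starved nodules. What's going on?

My best bet is that they do transport iron, as the nodules suggest, but the BY4741 background is hiding it. VTLs can fail there yet rescue in DY150, a W303 derivative, for reasons that are unclear. Rescue by AtVIT1 doesn't guarantee that weaker activity will show.

1. Test the background first. Repeat in DY150 Δccc1, with empty vector, AtVIT1 and the DY150 parent as controls. Until then, treat the negative as inconclusive.
2. The selection may be too harsh. Try 1, 1.5, 2 and 2.5 mM iron, or liquid growth curves, which reveal partial rescue.
3. Expression may be harmful, or the tag may block activity. Compare growth without added iron, use untagged proteins and weaken the promoter if they lag.
4. They may need a partner or conditions specific to the symbiosome membrane.

If yeast stays negative, measure iron in isolated vacuoles or try transport in Xenopus oocytes. Rescuing your mutants with nodule-expressed AtVIT1 in hairy roots would also support iron transport as the missing function.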